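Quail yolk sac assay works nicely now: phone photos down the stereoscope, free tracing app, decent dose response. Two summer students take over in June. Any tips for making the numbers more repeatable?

The biggest gain will come from having both students photograph and trace in exactly the same way, so write a one-page protocol with example images.

- Clamp the phone to the eyepiece, fix the zoom and lighting, lock exposure, and photograph a ruler each session.
- Standardise incubation time, embryo stage and the measured region's size and position. Photograph promptly, since cooling changes blood flow.
- Define the smallest vessel to trace, what counts as a branch and which embryos to exclude.
- Have both students trace the same 15 coded images until they agree with you within roughly 10%, then repeat a few weekly.
- Give each student every dose, with vehicle controls in each egg batch.

Have them reproduce your existing dose response as their first experiment, while you're still around to watch.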